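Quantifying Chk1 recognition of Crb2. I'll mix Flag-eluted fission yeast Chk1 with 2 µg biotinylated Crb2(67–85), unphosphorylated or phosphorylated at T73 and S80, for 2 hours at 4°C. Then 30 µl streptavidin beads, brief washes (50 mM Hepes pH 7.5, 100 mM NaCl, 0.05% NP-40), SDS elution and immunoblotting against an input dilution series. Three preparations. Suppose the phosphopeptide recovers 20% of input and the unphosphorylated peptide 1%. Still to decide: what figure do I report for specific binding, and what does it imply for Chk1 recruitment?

If the interpretation proved wrong despite a clean unphosphorylated control, the unseen step would most plausibly be attraction to phosphate regardless of sequence. That attraction would have to explain most of a twentyfold difference. In 100 mM NaCl with detergent, two added phosphates are unlikely to hold a fifth of the Chk1 through washing without a complementary binding site. Charge may add some background, but recognition is the likelier explanation. A scrambled, doubly phosphorylated peptide would be needed only to claim sequence selectivity formally.

The input series also cannot reveal complexes lost during capture. Two micrograms of peptide is roughly 0.8 nmol, within the capacity of 30 µl of many streptavidin agaroses but above that of many magnetic bead suspensions. Uncaptured peptide would retain Chk1 in solution, and washing would release some more. Both losses lower recovery, so neither would create the preference, although they prevent treating 20% as equilibrium occupancy or deriving an affinity from it.

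The figure to report is 19% of input as phosphorylation-dependent recovery under these conditions, subtracting within each preparation and showing the underlying 20% and 1%. The roughly twentyfold enrichment is a useful companion figure, though less precise because its denominator is a faint band. The result supports phosphorylated Crb2(67–85) acting as a docking site that recruits Chk1. It does not separate the contributions of T73 and S80, or give the fraction of Chk1 recruited in cells.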